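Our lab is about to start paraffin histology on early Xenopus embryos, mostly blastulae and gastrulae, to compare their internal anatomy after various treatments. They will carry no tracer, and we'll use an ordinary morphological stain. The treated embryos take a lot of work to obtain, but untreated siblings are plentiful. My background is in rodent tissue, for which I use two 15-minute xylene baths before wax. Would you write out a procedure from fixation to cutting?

The main change from your rodent work is to leave the embryos in xylene overnight. You will have been taught that this makes tissue brittle, but the short clearing that follows from that warning may be too little here. Yolk-rich early Xenopus embryos section better after the long bath. This comes from working experience rather than measurement, so use your spare siblings to see how much you gain.

The procedure is as follows.

1. Fix the embryos in MEMFA for at least one hour.
2. Leave them in 70% ethanol for 24 hours.
3. Dehydrate them for one hour in absolute ethanol.
4. Transfer them to absolute isopropanol for one hour.
5. Clear them in pure xylene for 12–16 hours. Room temperature is a reasonable choice, and a start at six in the evening has them ready between six and ten the next morning.
6. Infiltrate them with paraffin at 65°C for one hour.
7. Embed them and cut at 8–10 μm.

Run the untreated siblings first. Take them through step 4 together, then put several through your two 15-minute baths and several through step 5. Use the same wax, infiltration time, microtome settings and operator for both groups, so that clearing is the only difference. Ask a labmate to code the blocks, and count the intact sections from each embryo before you learn which group it belongs to.

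If both groups cut badly, look into dehydration and infiltration before going further. If the overnight group is worse, reduce the time in xylene. If the groups are alike, take whichever suits your working day. If the overnight group is better, make 12–16 hours your standard and process all the treated embryos and their controls that way.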